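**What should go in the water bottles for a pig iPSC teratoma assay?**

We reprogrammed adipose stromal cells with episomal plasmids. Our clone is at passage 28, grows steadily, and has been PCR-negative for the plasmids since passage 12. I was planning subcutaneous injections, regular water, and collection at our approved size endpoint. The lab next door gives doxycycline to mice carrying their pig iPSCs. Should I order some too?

**Best answer:** Grafted cells can retain the same need for reprogramming factors that they had in culture. When doxycycline keeps those factors switched on, taking it away can make an established tumor lose most of its volume in about a week. People with that kind of line should maintain induction up to a diameter of roughly 10 mm and keep the final drug-free period to around seven days. Your neighbors may be in that position.

Your clone, though, has kept growing for sixteen passages with no detectable plasmid. It renews itself without the transgenes, and doxycycline would have no reprogramming cassette to act on. You don't need to order any, and you have no withdrawal period to schedule.

Go ahead with the plan you described. Use immunodeficient mice, track tumor size and animal welfare, and harvest at your approved endpoint. Back up the H&E sections with markers for ectoderm, mesoderm and endoderm, and confirm that the stained cells carry a pig-specific marker so that you don't count host tissue as a lineage.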